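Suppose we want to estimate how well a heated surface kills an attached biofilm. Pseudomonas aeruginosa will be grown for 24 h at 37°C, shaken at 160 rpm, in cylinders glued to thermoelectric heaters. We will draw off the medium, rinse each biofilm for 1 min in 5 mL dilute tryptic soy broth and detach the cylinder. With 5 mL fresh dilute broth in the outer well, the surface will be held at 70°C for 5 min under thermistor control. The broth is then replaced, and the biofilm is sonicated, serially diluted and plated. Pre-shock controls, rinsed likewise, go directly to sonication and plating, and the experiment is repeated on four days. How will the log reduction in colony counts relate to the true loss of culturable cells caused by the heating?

I'm comparing colonies from a rinsed biofilm with colonies from one that was rinsed, heated and given a change of broth, so I need to know what besides heat could separate them. The first rinse removes loose cells from both and cancels out. Sonication and plating are also shared.

That leaves the extra five-minute soak and liquid exchange, which the controls skip. Could those cause losses that I would credit to heat? Dilute tryptic soy broth won't kill Pseudomonas in five minutes, and an already rinsed biofilm should mostly stay attached through a gentle exchange. Even losing half of it would add only 0.3 log, and I would need to lose 90% to add a whole log. Against that, 70°C is far above what this non-spore-forming organism tolerates, and a thin biofilm sits very close to the controlled surface temperature. I'd roughly expect several logs of killing, so handling should be a small part of the total.

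I also wonder about cells released during heating and discarded with the broth. They are no longer part of the attached population, though I couldn't assume that every one had died if the liquid stayed much cooler than the surface. The cells are heated quickly where they sit, however, and a small volume over the heater will warm considerably too. I would plate the spent broth if I wanted to claim killing throughout the well, but it isn't needed to count what survives on the surface.

I therefore expect the measured log reduction to be a good estimate of the heat-induced loss of culturable cells from the biofilm, with the extra handling inflating it by perhaps a few tenths of a log at most. If the heated samples yield no colonies, I would report the reduction as a lower bound set by the detection limit.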